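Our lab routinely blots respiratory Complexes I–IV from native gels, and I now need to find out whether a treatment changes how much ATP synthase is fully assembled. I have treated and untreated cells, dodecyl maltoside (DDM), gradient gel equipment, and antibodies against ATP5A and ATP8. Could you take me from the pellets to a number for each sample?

Use high-resolution clear-native PAGE. Blue-native gels remain fine for your other complexes, but their Coomassie G-250 can strip F1 from Fo, making assembly look poorer than it is. Trying different detergents with the dye still present cannot rule that out. Above all, keep Coomassie out of your samples and buffers.

1. Solubilise on ice for 15 minutes in 0.5% DDM, 1 M 6-aminocaproic acid and 50 mM bis-tris, pH 7.0. Titrate from 1–2.5 g DDM per gram of protein, then hold that ratio constant.
2. Spin for 20 minutes at 16,000 × g. Give the supernatant one-tenth volume each of 50% glycerol and 0.1% Ponceau S.
3. Apply 5–10 µg of protein per lane to a 3–12% gradient with a 3% stack.
4. Start with 50 mM Tricine, 15 mM bis-tris, 0.05% sodium deoxycholate and 0.02% DDM at the cathode. These mixed micelles replace the dye as the source of charge. Put 50 mM bis-tris-HCl at the anode, with both buffers near pH 7.0.
5. Electrophorese at 4°C, using 100 V through the stack and then 200 V, capped at 15 mA. Stop before the front runs off, or you will lose free subunits.
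6. Transfer and probe for ATP5A. Look for complete enzyme around 610 kDa, F1 around 390 kDa and free subunit near the front. Enzyme missing its mitochondrially encoded subunits may appear around 550 kDa, so verify the holoenzyme with ATP8.
7. Calculate assembled fraction = holoenzyme signal / total ATP5A signal in the lane. Report it as semi-quantitative.

Healthy untreated cells should have little or no free F1, while cells without mitochondrial DNA will show where real subassemblies run.

Dye-induced dissociation has been reported independently, but only qualitatively. It is partial, spares some samples and has no established correction factor. You can check your cells by dividing one extract between clear and blue gels. F1 found only on the blue gel points to the dye.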